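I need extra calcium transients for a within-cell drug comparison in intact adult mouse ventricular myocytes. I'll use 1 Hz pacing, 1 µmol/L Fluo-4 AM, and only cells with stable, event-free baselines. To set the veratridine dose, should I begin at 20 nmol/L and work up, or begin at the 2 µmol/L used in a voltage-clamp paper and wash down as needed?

You might worry about confusing a weak response with background activity, but your event-free baselines cover that.

The real difference is that your second route assumes that potency at a target predicts the response of the whole system, and that overshooting can be undone. Neither is safe where small inputs pile up toward a tipping point.

In an unclamped myocyte, a handful of modified channels probably admit enough sodium over successive beats to drive calcium up through sodium/calcium exchange. Starting at 2 µmol/L risks the whole coverslip, because the resulting overload and hypercontracture won't wash out. You would have no cells left in which to find the lower dose.

Take the first route, and expect that you may not need to climb at all. In these cells, 20 nmol/L can bring on unpaced transients within minutes, at a hundredth of the paper's dose. It isn't an established optimum, so give each concentration more than two minutes, then count off-stimulus peaks over the last 50 seconds. Move up in small increments only if cells stay regular. If they drift toward hypercontracture, start lower on a fresh coverslip.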